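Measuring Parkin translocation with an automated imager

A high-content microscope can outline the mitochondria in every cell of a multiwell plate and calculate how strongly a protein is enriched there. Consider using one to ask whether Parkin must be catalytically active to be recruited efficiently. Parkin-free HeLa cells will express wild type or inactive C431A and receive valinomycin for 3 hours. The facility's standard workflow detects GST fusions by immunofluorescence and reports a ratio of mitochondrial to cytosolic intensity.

The constructs must be changed before the plate is prepared. Parkin ordinarily amplifies its own recruitment by depositing ubiquitin, which PINK1 phosphorylates into additional docking sites. C431A lacks this feedback and is recruited less well than wild type when tagged with HA alone or EGFP. Fused to dimeric GST or oligomeric Ash, however, it accumulates on depolarized mitochondria. The protein really is there, so better optics and more cells only make a misleading comparison more precise.

The rescue depends on phospho-ubiquitin binding, because the A320R mutation eliminates it. The favored explanation is that the tags associate with themselves, bringing in extra Parkin or strengthening its grip. It is also possible, though less likely, that they relax Parkin's closed conformation. A tag therefore cannot be trusted simply for being monomeric.

Begin by tagging both proteins with EGFP or HA alone. Give each construct wells with 10 μM valinomycin and wells with DMSO, and fix after 3 hours. Define mitochondria with a separate marker, select cells of similar Parkin expression, and calculate the intensity ratio. Subtract the DMSO value for each construct. A smaller gain for C431A shows that efficient recruitment needs catalysis.

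If the workflow demands another tag, place its wild-type and mutant fusions on the same plate as the HA pair. Troubleshoot if either wild type fails or if HA-C431A equals wild type. Otherwise, replace the tag if its mutant is recruited clearly better than HA-C431A, and retain it if both mutants do poorly. This comparison exposes masking but leaves its mechanism undecided.

The rescue has a use of its own, since Ash-C431A traps Azami-Green-tagged E2 enzymes and makes their brief binding visible. For the present question about catalysis, load the plate with the EGFP or HA pair.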